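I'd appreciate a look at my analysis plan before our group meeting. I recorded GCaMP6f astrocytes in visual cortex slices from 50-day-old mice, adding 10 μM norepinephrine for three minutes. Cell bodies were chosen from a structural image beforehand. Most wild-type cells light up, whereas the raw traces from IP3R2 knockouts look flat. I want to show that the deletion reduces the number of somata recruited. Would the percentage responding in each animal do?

Most people would begin by thresholding the traces and counting responders, and that is appropriate here. Calculate ΔF/F0 = (F − F0)/F0 from the period before norepinephrine, and score each preselected soma as positive if it exceeds its baseline mean by four standard deviations. Use an equivalent window in every slice, timed from drug arrival where there is no visible onset. Then compare percentages between genotypes, treating each mouse as a replicate.

Counting becomes misleading when knockout cells keep a smaller response that still clears the threshold. This can happen in the ventral tegmental area, where astrocytes appear able to release stored calcium without IP3R2. Findings in that region vary among labs, so you would need to test both genotypes yourself if you moved there.

Your recordings come from cortex, where the deletion largely abolishes somatic responses. Your flat raw traces agree with that, and your wild types demonstrate an effective stimulus. Go ahead with the percentage plot, add representative traces, and describe the result as reduced recruitment of cortical astrocyte somata.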